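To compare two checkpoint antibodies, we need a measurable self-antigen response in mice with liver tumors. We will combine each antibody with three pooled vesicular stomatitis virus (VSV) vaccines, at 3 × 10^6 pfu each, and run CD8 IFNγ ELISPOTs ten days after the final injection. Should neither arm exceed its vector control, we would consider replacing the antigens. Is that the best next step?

Before replacing anything, consider whose pace the endpoint reflects. A time limit fitted to prompt performers penalizes those that start late, whatever their eventual ability. Touch-insensitive worms, for example, linger in clumps after washing, so a standard one-hour test probably underrates their attraction to an odor.

Your limit fits the antiviral response, and self-reactive T cells may be the late starters. Two blank arms could lead you to give up usable antigens, or to decide that neither antibody supports a response.

Although the evidence is confined to one antigen, CD8 responses to a VSV-encoded self-antigen can strengthen after day 10, when contraction would be expected. At your per-vector dose, one can be missed then and be found on day 30. Please make the fallback a day 30 harvest with the same antigens, pooled and singly at 10^7 pfu. Give each antibody its own matched vector and antibody-only controls. Fix harvest dates beforehand and report deaths by arm, since survivors tend to inflate late averages.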